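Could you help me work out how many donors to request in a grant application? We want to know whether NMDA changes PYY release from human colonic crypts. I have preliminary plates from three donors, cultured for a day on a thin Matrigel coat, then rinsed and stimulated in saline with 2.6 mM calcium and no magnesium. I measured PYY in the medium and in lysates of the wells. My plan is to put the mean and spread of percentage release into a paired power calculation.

What catches my eye is that attached crypts were rinsed and incubated without magnesium. That unblocks NMDA receptors, but it can also make established crypts lift quickly, probably because calcium cannot adequately replace Mg²⁺ in integrin binding. Your endpoint is 100 × supernatant / (supernatant + lysate), so a true 5% reads as about 9.5% if half the lysate disappears. Both inputs to your power calculation could be wrong.

Start by reviewing any photographs and each well's total PYY. Unless you can show that the crypts stayed put, collect fresh preliminary data, with 1.2 mM MgCl₂ in all rinses and as the standard for stimulation.

Only a pilot can justify going lower. The detachment evidence is an unquantified observation from a single laboratory, and the workarounds still need validation. Give spare wells the full handling and incubation at 1.2, 0.6, 0.3 or 0.1 mM. Compare before-and-after crypt counts in marked fields, LDH leakage, baseline secretion and forskolin/IBMX responses. Take the lowest concentration that matches 1.2 mM on all four.

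Next, repeat the NMDA comparison with glycine present, trying both 10 and 300 µM. Include an antagonist by itself and with the agonists. Inspect attachment each time, centrifuge the medium before assay, and distrust rises that coincide with missing crypts or lower total PYY.

A flat response would not exclude receptors, because 1.2 mM Mg²⁺ may block over nine tenths of them at rest. If you cannot reduce it, try a modest KCl increase against KCl-matched controls. GLUTag cells cope without magnesium, but that says nothing about crypts, and they model PYY poorly.

Finally, calculate one treated-minus-control difference per donor. Use the standard deviation of those differences and the smallest effect worth detecting in a two-sided paired calculation, allowing generously for uncertainty in a small pilot.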